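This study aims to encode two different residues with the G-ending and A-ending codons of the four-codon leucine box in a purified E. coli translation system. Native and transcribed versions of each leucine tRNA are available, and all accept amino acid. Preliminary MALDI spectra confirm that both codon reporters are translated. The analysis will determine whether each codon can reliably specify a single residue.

The primary analysis will use exclusively transcribed leucine isoacceptors on hyperaccurate ribosomes, keeping competitors evenly matched. Swapping only the broad wobble reader would expose its weaker replacement to native invaders, because these ribosomes block third-position G:A yet permit C:A (anticodon base first). We will supply equal amounts of tRNAs precharged with distinct leucine isotopologues, withholding free leucine and its synthetase. For each reporter, shares will equal overlap-corrected intensities divided by their total. Assignments will follow the dominant reader and require confirmation with the final residues on a template containing both codons.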